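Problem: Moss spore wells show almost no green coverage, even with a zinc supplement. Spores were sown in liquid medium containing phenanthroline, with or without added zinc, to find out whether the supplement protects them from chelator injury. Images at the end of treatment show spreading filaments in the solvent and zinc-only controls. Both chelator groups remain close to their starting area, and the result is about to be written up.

Possible cause: The supplemented spores may be alive but unable to grow while the chelator remains. Area measurements cannot distinguish that state from death.

Remedy: Save the current images, then transfer all groups to ordinary medium without chelator or extra zinc. Collect loose spores by gentle centrifugation, return them, and check that they are still present. Handle the chelator-only wells identically, because they may recover unaided.

Image again with the same settings after about four days, allowing longer if untreated spores normally germinate slowly. Verify that new area consists of filaments. For both dates, calculate protection as the area fraction with zinc and chelator minus the fraction with chelator alone, using at least three independent spore batches.

Interpretation: A benefit that emerges after transfer means zinc preserved the capacity to recover. Matching regrowth indicates reversible inhibition and calls for a higher chelator dose. No regrowth calls for a milder or shorter treatment.

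Limits: Delayed protection rests on limited evidence from chytrids. The second measurement is how you check whether it applies to your moss.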